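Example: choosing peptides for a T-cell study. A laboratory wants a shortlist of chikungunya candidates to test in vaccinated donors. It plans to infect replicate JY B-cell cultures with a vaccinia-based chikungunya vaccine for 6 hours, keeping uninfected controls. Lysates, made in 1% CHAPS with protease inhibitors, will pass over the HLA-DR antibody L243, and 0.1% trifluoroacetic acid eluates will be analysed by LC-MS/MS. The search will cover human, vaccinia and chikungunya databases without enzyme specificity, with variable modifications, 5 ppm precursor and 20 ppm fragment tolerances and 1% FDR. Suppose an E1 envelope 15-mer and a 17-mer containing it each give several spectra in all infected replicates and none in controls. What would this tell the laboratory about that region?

HLA-DR has an open-ended groove that holds a core of about nine residues while the flanks are trimmed to varying lengths. A 15-mer nested within a 17-mer is therefore just what you would expect from a real ligand recovered with L243.

One concern is misidentification, because a search without enzyme specificity is large, and a global 1% FDR does not guarantee that rate among the few viral hits. Here, though, two overlapping sequences would both have to be wrongly assigned, repeatedly and only in infected cultures, despite competition from human and vaccinia sequences. That is unlikely, and the synthetic peptides you order for the T-cell work will allow an easy spectral comparison.

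Another is that E1 fragments might arise after lysis and co-purify. Protease inhibitors limit that, peptide exchange on HLA-DR is slow in a cold lysate, and nonspecific debris would be unlikely to give a reproducible nested pair of typical class II length. Six hours is also enough for vaccinia-driven expression and some class II loading, so presentation by the cells is much the simpler explanation.

You would have good evidence that this E1 region is naturally processed and presented on HLA-DR in vaccine-infected JY cells, probably through one binding core within the shared 15 residues. It belongs on the shortlist. Synthesise the 17-mer, ideally with the 15-mer, and test for CD4 responses in HLA-typed vaccinees, prioritising those who share JY's DR4 or DR13 alleles, since L243 does not distinguish which DR molecule carried the peptides. Whether vaccinated people recognise the region, and how strongly, is what that donor study will establish.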